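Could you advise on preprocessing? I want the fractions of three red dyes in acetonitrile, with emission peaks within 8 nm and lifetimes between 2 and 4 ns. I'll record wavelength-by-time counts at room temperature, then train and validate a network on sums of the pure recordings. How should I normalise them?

Your validation depends on the same summing as your training, and tests with a shared weakness endorse each other's mistakes. Repeated antibody-based maps of proteins on DNA similarly overlook the same occupied sites, possibly because neighbouring machinery blocks detection each time.

If you normalise whole matrices, your network will probably exploit small spectral differences that real mixtures don't preserve. It could lose a minor dye entirely while scoring beautifully on sums.

Instead, make every channel's decay start near one. Mix the references first, remove dim channels with a fixed mask so that you don't magnify noise, and divide each remaining decay by its peak. Treat samples identically. Support for this is still thin, so measure your accuracy on real mixtures of known composition.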